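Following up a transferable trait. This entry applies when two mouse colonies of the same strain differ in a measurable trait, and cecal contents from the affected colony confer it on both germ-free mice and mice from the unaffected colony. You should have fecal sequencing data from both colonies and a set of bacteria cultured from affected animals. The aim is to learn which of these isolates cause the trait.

Screen in affected-colony mice whose trait you have removed with an antibiotic. This choice matters most. Cecal contents bring a whole community, so their success does not show that a recipient will respond to one isolate. That isolate may need partners missing from both germ-free and unaffected mice, whereas in treated affected mice they may survive or regrow.

1. Pilot antibiotics, starting with vancomycin at 0.25 g/L in drinking water for two weeks. Confirm that the trait disappears, and sequence feces to check that candidates fall while part of the community remains. Removing partners could hide a driver.

2. Check that suppression outlasts withdrawal for the whole assay, since rebound would obscure restoration. If no drug achieves this, test pools and leave-one-out mixtures in unaffected mice, and regard single-isolate negatives as inconclusive.

3. Assign controls from the affected colony. Untreated mice given saline define the full trait, and treated mice given saline define the baseline. Give other treated mice an unrelated commensal to test specificity, or pooled isolates to check that the collection works.

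4. Stop the drug so it cannot kill the inoculum, then gavage one isolate per group daily for eight days. Each day, pellet 10 mL of a 48-hour anaerobic culture, resuspend in 1 mL of saline, and give 200 µL per mouse. Then start the assay.

5. Calculate the fraction restored as (isolate − baseline) / (untreated − baseline). Sequence feces too, because effective isolates tend to shift the community back toward its untreated state. Related species may differ in effect.

6. Test hits in germ-free and unaffected mice to learn whether they act alone. Failure there suggests dependence on context and leaves the hit standing.

Evidence for this design is limited and does not separate missing partners from poor engraftment, so check colonization in each kind of recipient.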